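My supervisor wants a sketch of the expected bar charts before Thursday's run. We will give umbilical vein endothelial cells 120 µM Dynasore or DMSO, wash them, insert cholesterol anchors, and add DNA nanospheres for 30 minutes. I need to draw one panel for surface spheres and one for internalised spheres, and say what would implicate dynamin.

I'll draw both Dynasore bars below DMSO. Cholesterol insertion shouldn't need dynamin, yet pretreatment can still cost binding. I'll pencil in roughly half for the interior and leave the size of the surface drop open. The evidence is narrow, so our own surface readings must confirm it.

A shorter internal bar alone won't implicate dynamin, since fewer spheres may have attached. After subtracting background, I'll divide each per-cell signal by its DMSO value. A much deeper internal drop would suggest impaired entry, which I'd check against DMSO cells titrated to equal surface signal.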